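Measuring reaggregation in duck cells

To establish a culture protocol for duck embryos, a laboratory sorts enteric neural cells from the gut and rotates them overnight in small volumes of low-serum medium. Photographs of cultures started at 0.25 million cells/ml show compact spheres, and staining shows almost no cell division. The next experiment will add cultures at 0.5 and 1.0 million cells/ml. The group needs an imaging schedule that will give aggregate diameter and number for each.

Plan for the densest culture to contain smaller and far more numerous aggregates. Frequent collisions might suggest bigger spheres, and a growth-restricting coat of crest cells might suggest identical ones, but either assumption risks too little magnification and a badly underestimated count. The expectation comes from one laboratory's quail work, so the threshold and magnitude must be established for duck.

1. Count cells after they recover from sorting. Match volume, duration, rotation speed and composition, because longer culture, fast rotation and neuron enrichment can each increase diameter. When density is not the variable, start near 0.3 million cells/ml.

2. Pilot the lowest and highest densities. Select an objective that resolves the small aggregates in the highest, trying 20× phase contrast first.

3. Forecast number from N2/N1 = (C2/C1) × (f2/f1) × mean(d1³)/mean(d2³), where N is aggregate number, C is starting density, f is the fraction incorporated and d is diameter. This assumes equal volumes and packing. If quadrupling density reduced diameters by a fifth with incorporation unchanged, number would rise about eightfold.

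4. Set the number of fields from the sparsest culture. Divide a target of at least 50 aggregates by its pilot count per field.

5. Write down inclusion rules before measuring. Record tiny or loose clusters separately, since discarding them can conceal a fall in size.

6. For diameters, allow five minutes of settling, move the bottom 20 µl to a non-adhesive dish and swirl to centre the aggregates. For totals, tile the entire sample, because centred fields are unrepresentative.

7. Repeat with independent preparations. If diameter falls but number rises no faster than input, look for dead or unincorporated cells.

Do not extend this expectation to proliferating neurospheres, freely fusing aggregates, forced aggregation in microwells or ganglia in the embryo.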